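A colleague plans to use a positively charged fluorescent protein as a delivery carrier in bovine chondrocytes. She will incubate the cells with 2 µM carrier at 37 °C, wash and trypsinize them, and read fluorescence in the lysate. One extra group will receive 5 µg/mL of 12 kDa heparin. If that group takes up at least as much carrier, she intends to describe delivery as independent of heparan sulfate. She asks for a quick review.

That rule could label the carrier independent even if most of its entry needs heparan sulfate. There is a cationic protein with just that dependence whose measured uptake in CHO cells at 37 °C climbs as much as fivefold with low doses of long-chain heparin. It takes higher doses to block it. Whether her carrier does this in chondrocytes is unknown, and one group cannot show the shape of the response.

Her dose works out to about five proteins per chain, but that predicts little. Such an excess gives a boost with the protein above, whereas another cationic peptide is strongly inhibited at an even greater excess.

The most useful change is to test dependence directly. She should pretreat cells with a mixture of heparinases I–III, at 0.1 U/mL for an hour at 37 °C, and compare them with untreated cells, adding no heparin to either. A drop in uptake indicates dependence regardless of what the competitor does.

To keep a competition control, she should first titrate it in her chondrocyte medium at 37 °C. Doses of 0, 1, 3, 8 and 24 µg/mL give a baseline and about 25, 8, 3 and 1 proteins per chain. If none inhibits, she should continue upward, say to 50 and 100 µg/mL. A curve that only falls lets her choose any clearly inhibiting dose. A curve with a hump calls for an inhibiting dose on its far side.

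A hump would be tempting as a way to improve delivery, but lysate fluorescence might include aggregates that stayed on the surface through trypsin. She would need confocal images with outside fluorescence quenched before making that claim.

I recommend going ahead with the expanded plate and letting the heparinase comparison decide how the carrier is described.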